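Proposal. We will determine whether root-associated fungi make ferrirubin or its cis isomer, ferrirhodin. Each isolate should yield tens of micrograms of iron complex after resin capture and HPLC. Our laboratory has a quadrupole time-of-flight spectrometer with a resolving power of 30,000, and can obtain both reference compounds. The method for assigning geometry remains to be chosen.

Review. Your purification delivers equal-mass compounds as chelates, a form in which distinguishable ligands can yield much the same fragments. That is true of these two iron complexes, so matching their spectra to a reference could give either isomer a convincing score.

I recommend MS/MS of the iron-free ligands. Warm a portion with excess 8-hydroxyquinoline (60 °C, 30 minutes), extract five times with chloroform, desalt the aqueous phase, and select m/z 958.47. In an ion trap, the trans ligand loses internal hydroxyornithine (130.074 Da) while retaining its three acyl groups, and the cis ligand mainly loses successive acyl groups (112.052 Da).

Your collision cell may give different proportions, so first run both iron-free references over a range of energies. You won't resolve the diagnostic 828.399 from the minor cis fragment at 828.410, so require a strong peak, supported by 716.35, before assigning trans.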